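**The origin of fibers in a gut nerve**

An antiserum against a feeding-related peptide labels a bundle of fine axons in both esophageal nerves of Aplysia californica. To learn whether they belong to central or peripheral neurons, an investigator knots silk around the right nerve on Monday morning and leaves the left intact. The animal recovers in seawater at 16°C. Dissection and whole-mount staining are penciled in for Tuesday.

The dissection belongs on Thursday, 72 hours after surgery. Although rapid transport predicts a bright band by Tuesday, that band may never form. Expect normal staining on Tuesday and an ambiguous picture on Wednesday. Severed axons lose their staining slowly, probably as they degenerate.

Using the left nerve as the standard, find the segment that has dimmed. A dim ganglion side means mostly peripheral neurons, and a dim gut side implies central ones. Three days is a thinly tested minimum, so fix a spare animal later if possible.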